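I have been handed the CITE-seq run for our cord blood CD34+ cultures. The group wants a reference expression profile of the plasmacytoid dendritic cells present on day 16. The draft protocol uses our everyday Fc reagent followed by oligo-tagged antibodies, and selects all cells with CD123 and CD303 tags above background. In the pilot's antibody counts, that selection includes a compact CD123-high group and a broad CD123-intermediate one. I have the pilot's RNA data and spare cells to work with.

My concern is that a tag count only tells me an antibody stuck. Intermediate cells can capture anti-CD303, probably through CD64, despite everyday blocking. Including them could fill my reference with another cell type's genes, and a sample lacking the antibody would give me no warning.

I will hashtag five aliquots and compare no block, our current reagent, human IgG, TruStain FcX, and IgG with FcX. I expect the pair to work best. Each blocker starts at 2.5 µL in a final 50 µL, with the IgG titrated. After 15 minutes at room temperature, the panel goes straight in without a wash.

Among viable, lineage-negative, CD11c-negative cells, I will examine CD303 counts in each CD123 group separately. I want the condition that strips the intermediate signal and preserves the high group's. The reference will come from CD123-high cells that keep CD303.

If intermediate staining persists, I will compare CLEC4C RNA against double-negative cells, pooling within groups because single cells suffer dropout. Support for this approach is limited and comes from fluorescent conjugates, so I need this check before the full run.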